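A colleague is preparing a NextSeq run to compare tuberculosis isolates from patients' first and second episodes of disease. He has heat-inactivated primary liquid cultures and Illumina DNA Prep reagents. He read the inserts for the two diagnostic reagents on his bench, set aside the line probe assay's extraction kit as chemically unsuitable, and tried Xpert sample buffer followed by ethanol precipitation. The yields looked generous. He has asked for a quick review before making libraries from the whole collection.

He should pause, because neither an insert nor a yield shows whether an extract will make a library. Xpert buffer extracts can contain plenty of measured DNA and still fail, even after CTAB purification.

The kit he dismissed, GenoLyse, is the better candidate. Its alkali denatures DNA, and tagmentation needs double strands, yet the purified extracts can sequence about as well as CTAB extracts. Why enough usable DNA remains is unknown.

He should take fresh inactivated cells, wash them in saline, treat them with DNase and run GenoLyse with ten minutes at 95°C. After spinning, he should mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. An hour at −20°C is followed by pelleting, a 70% ethanol wash, drying, dissolving in 20 µL of water and an equal-volume AMPure XP clean-up.

PCR for a mycobacterial target of about 600 bp can flag incompatible extracts. Because the evidence is limited, he should confirm library concentration, fragment size, mapping and depth on a few isolates first.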